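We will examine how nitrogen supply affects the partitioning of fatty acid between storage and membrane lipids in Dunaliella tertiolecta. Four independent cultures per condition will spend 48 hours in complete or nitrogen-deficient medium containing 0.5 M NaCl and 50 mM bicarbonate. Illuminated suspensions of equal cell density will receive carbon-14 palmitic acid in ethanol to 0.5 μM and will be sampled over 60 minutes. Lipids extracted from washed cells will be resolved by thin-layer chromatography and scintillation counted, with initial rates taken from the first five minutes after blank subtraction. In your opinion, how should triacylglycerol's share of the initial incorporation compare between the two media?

I am counting carbon-14 at positions on a plate, so I first need to know that counts in the triacylglycerol band represent esterification. Palmitate sticks to cells and could survive washing, but free fatty acid runs well below triacylglycerol in an ordinary neutral-lipid solvent, and the blank removes background carry-over. Five minutes also leaves little time for label to be oxidised and rebuilt into other lipids. If starvation did not redirect fatty acid, I would see similar shares in both media, even if total uptake differed.

Could the added palmitate itself drive storage? At 0.5 µM and an assumed one to ten million cells per ml, I am supplying roughly 0.05–0.5 fmol per cell, against something like 10 fmol of existing acyl chains. That is a few percent at most, and far below the tens to hundreds of micromolar normally used to load cells with fat. To mislead me, it would have to push replete cells into storage within five minutes as strongly as two days of starvation does. That seems implausible, and both groups receive the same palmitate and ethanol.

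I also wonder about unequal dilution of the tracer, since starved cells may be releasing unlabelled fatty acids from their membranes. That would affect absolute rates, but it largely cancels in a share when the competing enzymes draw on the same acyl-CoA pool. Separate pools could alter the size of the difference, though they are unlikely to reverse it. After 48 hours without nitrogen, growth and demand for new membrane have fallen while triacylglycerol synthesis has increased, even though this alga also stores much of its carbon as starch.

I therefore expect triacylglycerol to take a clearly larger share of initial incorporation in nitrogen-deficient cells, plausibly several times larger, while replete cells put most of the label into polar lipids. I would express it as a fraction of esterified label, excluding free palmitate, and read it as the partitioning of supplied fatty acid.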